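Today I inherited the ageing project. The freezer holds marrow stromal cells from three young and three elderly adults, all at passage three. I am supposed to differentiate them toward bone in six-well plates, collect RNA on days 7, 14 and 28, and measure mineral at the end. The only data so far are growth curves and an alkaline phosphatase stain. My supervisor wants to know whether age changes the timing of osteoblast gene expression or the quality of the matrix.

The default would be 10 mM β-glycerophosphate in every well, but equal additions would not give equal phosphate. Cells liberate it largely through alkaline phosphatase, so the dose would differ by donor, climb during differentiation and fall whenever I fed them. Phosphate tends to raise osteocalcin and osteopontin and lower bone sialoprotein and alkaline phosphatase transcripts. I could mistake a dosing difference for an age effect. Using less would only shrink the swings.

I will therefore give the phosphate ready-made. My stock will be 0.3 M sodium phosphate, about four volumes of dibasic to one of monobasic, brought to pH 7.4 and filtered. Putting 5 mL into a final 500 mL of low-glucose DMEM with 10% serum adds 3 mM, for roughly 4 mM overall. The other supplements are dexamethasone at 100 nM, ascorbate-2-phosphate at 50 µM and HEPES at 20 mM. No β-glycerophosphate goes in.

I will plate on gelatin and start at confluence, with a fresh batch of medium each week and two feeds a week until day 28. Every donor and RNA time point gets a matching induced well without the phosphate supplement, so I can see what phosphate contributes.

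Good marker expression won't tell me whether the mineral is good. For that, I will rinse and fix separate wells using Tris-buffered saline, scrape them into 1 M hydrochloric acid, hold them at 37 °C for 48 hours and centrifuge. The supernatant goes into an o-cresolphthalein complexone assay for calcium and a malachite green assay for phosphate. I will record both amounts and their molar ratio. Anything well short of bone's 1.63 is probable precipitate, which infrared could overlook. Bound ions on proteins contribute too, so any claim about phase needs X-ray diffraction.

This recipe rests on few donors, and other groups' experience is mixed. I will measure phosphate in spent medium from all six lines to verify that their exposure really matches.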